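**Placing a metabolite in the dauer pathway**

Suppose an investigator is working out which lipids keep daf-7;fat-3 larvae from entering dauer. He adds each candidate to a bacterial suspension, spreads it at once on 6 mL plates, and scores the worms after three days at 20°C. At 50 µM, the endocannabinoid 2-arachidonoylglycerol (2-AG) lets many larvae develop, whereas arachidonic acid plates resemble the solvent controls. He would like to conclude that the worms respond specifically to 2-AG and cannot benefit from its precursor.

That conclusion requires a test with methyl arachidonate. The free acid is an unreliable supplement when added at seeding, whereas the ester can reduce dauer formation at an equal concentration. The apparent specificity may therefore reflect delivery alone. Greater membrane permeability is the presumed explanation, and the direct evidence is narrow, so both forms should be run together.

Dissolve the ester in ethanol at 31.9 mg/mL (100 mM). Immediately before spreading, add 3 µL to the bacteria for each plate. This yields 50 µM across 6 mL of agar; calculating from the lawn volume would underdose severely. Match the ethanol in the controls, maintain cholesterol at 13 µM, and score 80–100 animals per plate as before.

Rescue by the ester, even if incomplete, shows that the precursor is useful. It leaves the active molecule unidentified, because worms turn arachidonate into 2-AG and anandamide. Noladin ether, a non-hydrolysable 2-AG analogue, helps address that question. If the ester also fails, measure those products in washed worms before accepting the negative.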